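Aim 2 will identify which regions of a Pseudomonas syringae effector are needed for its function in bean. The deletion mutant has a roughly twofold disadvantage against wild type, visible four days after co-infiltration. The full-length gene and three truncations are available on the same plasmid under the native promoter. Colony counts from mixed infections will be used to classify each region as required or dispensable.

The conventional analysis would score all constructs on day 4. However, plasmid rescue can lag far behind the defect, so functional truncations could look inactive and dispensable regions could be called required.

We will therefore sample rapid growth, early plateau and late plateau, provisionally days 4, 7 and 14, checked against a wild-type growth curve. The last harvest is the primary endpoint. Because support for these dates is limited, the full-length construct will establish whether rescue is detectable by then.

Every strain, including the mutant and an empty-vector control, will compete 1:1 against wild type, with three replicates per harvest in each of three experiments. We will analyze log CI, where CI is the test-to-wild-type ratio in leaves divided by that in the inoculum, and report confidence intervals and plasmid retention.

A construct significantly above the mutant shows partial rescue if its CI remains below 1, and is consistent with full rescue if indistinguishable from 1. Regions will be classified only if the mutant remains attenuated and the full-length gene rescues at that harvest.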